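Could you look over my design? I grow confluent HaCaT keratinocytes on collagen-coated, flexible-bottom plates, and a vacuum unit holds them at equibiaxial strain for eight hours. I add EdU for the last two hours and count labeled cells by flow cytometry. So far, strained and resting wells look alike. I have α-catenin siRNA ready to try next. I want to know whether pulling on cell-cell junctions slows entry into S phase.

Do the knockdown with focal adhesion kinase (FAK) inhibited. Your vacuum unit pulls on cells through their matrix contacts, which can activate FAK even when focal adhesions are barely visible. Its growth signal can cancel junctional inhibition, leaving your siRNA no apparent effect to remove.

Prepare strained and resting wells with vehicle, inhibitor, inhibitor plus control siRNA, and inhibitor plus α-catenin siRNA. Dose both sets two hours before applying vacuum, and leave the drug on until harvest. Try 10 µM PF-573228, then find the lowest concentration that blocks FAK activation while cells stay attached and cycling. Reserve wells for basal imaging of phospho-FAK Tyr925, which should rise with strain only in vehicle.

From the cytometry, calculate R = strained EdU-positive fraction / matched resting fraction, and compare log R over at least four independent runs. Hidden junctional inhibition predicts R near one in vehicle, below one with the drug, and back near one with added α-catenin knockdown.

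Findings differ among laboratories, and junctional load stimulates some epithelia, so verify the direction with a second means of blocking FAK.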